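Passing an early test overstates success when a harder requirement remains.

Bacteria with damaging edits in essential genes can still be detected shortly after editing, probably because spare enzyme capacity delays the harm. Sequencing then exaggerates how many changes are tolerated, until further growth removes the casualties.

In Arabidopsis repair mutants, chromosomes can look whole in the first meiotic division and fragment in the second, probably because sister chromatids hold each other's pieces until they separate. Early scoring therefore exaggerates repair.

Exercise.

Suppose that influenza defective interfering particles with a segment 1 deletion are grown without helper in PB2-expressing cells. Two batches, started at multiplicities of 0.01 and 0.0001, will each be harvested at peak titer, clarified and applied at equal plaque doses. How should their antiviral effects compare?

Solution. Plaque formation, like early survival or an intact outline, is the easier test, and so can flatter a batch. Supplied PB2 makes the interfering segment dispensable, so neither plaque nor hemagglutination titers need follow it. Despite normal titers, the 0.0001 batch can have much less interfering RNA and suppress over tenfold more weakly, probably because particles without the segment multiply.

Here, waiting longer will not expose the failures. Measure deletion-junction RNA relative to segments 5 and 8, and choose by suppression of a 0.01-multiplicity challenge in non-complementing cells.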